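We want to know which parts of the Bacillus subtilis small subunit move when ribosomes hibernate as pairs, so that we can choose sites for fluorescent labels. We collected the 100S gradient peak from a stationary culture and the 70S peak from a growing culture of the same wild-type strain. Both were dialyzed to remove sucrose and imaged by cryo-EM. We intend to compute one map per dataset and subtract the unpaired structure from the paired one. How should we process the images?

The subtraction needs a truly unpaired reference, so work out what reaches each grid.

B. subtilis pairs its ribosomes through long-form hibernation promoting factor (HPF), itself a stable dimer with two ribosome-binding domains. With one domain engaged, the complex contains one ribosome and sediments at 70S. After collection, the spare domain can capture a vacant ribosome. Yield should therefore depend on the HPF-to-ribosome ratio, falling again when excess HPF leaves few vacant partners.

It follows that dialyzed 70S material, even from growing cells, can contain abundant true 100S dimers. Subtracting its map would cancel part of your signal. Pairing must be assigned particle by particle.

1. Screen both dialyzed samples, expecting mixtures. For a dimer-free reference, use a strain lacking HPF or its C-terminal dimerization domain.
2. Count dimers, D, and monomers, M, by hand in some images from each. Dimers hold 2D of the 2D + M ribosomes, so the paired fraction is 2D/(2D + M). This describes the grid and may differ from the cell.
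3. Check automated picks against those annotations. A dimer has little central mass, so picks drift off center. Pick manually if classification leaves monomers behind.
4. Require a reproducible 30S–30S contact, which chance neighbors lack, while allowing several rotational conformations.
5. Classify dimers from both sources together, retaining their labels, and pool them if the sources mix across classes.
6. Refine with a soft mask on one 30S subunit, because movement between partners blurs whole dimers. Compare that map with the reference, remembering that differences may also reflect HPF binding.

The mechanism is inferred, the timing of pairing is unknown, and the evidence covers one species and protocol. Check your dialyzed 70S material by HPF immunoblot and a second gradient. A new 100S peak would show that dimers exist before freezing.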